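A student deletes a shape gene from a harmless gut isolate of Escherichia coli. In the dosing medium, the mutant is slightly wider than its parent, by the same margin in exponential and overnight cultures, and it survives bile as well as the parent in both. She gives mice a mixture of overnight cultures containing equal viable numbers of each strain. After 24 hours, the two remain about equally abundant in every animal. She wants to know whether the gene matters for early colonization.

**1. What can a hasty verdict of "little effect" get wrong with shape mutants?**

It can miss a large defect when a mutant is abnormal during growth but recovers in stationary phase. An overnight dose then delivers cells in their healthiest state, possibly letting them pass early gut stresses unharmed. Such a mutant needs competitions from both exponential and stationary cultures.

**2. Does that concern apply to this strain?**

Nothing suggests that it does. The extra width is equally present in both phases, and bile tolerance matches the parent's in both. Overnight growth has not erased the phenotype, so her mice received cells that already displayed it. The ordinary competition is a reasonable test, and there is little reason to use more animals.

**3. What should she calculate and conclude?**

She should divide each animal's recovered mutant-to-parent ratio by the plated input ratio and take the geometric mean. Both ratios are about one, so the competitive index is too. She can report that, with stationary-phase inocula, the gene contributed little to colonization in this model at 24 hours.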